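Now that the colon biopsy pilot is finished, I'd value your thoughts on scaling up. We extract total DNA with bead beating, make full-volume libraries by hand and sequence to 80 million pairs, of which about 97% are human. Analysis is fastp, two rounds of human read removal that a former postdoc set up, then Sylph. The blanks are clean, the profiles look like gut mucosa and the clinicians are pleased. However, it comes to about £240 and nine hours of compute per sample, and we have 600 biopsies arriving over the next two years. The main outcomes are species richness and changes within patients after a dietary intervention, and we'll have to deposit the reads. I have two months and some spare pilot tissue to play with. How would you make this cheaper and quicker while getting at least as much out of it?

Test host depletion first, since only 2.4 million of your pairs are non-human. At 70% human, 10 million would beat that.

1. Split tissue from about ten patients between your current extraction and MolYsis or saponin plus nuclease, including blanks. Match the study's storage, because freezing makes bacteria vulnerable to depletion. Compare richness and composition at equal microbial depth.

2. Try quarter-volume libraries in plates, checking duplication.

3. Check the inherited filters. Unpaired Bowtie2 `--very-sensitive-local` can sharply cut Sylph richness while profiles look normal, by removing rare bacteria or false calls. Your biopsies may differ, so compare it with default Bowtie2 on unfiltered pilot reads, using T2T-CHM13. If richness differs, report both. Deposit the sensitive version for privacy. One Deacon pass should take minutes, but check richness and residual human reads before switching.

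4. Get bulk NovaSeq X quotes, batching each patient's biopsies together.

If depletion loses taxa, keep your extraction and take the other savings, subsampling pilot reads to see whether richness survives lower depth. Then fix one protocol, including filter settings, for all 600.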